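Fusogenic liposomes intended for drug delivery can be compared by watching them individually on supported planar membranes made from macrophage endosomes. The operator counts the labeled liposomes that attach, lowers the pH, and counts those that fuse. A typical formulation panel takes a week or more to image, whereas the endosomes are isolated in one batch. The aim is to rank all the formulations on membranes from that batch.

Hold the batch at 4 °C and form membranes as required. Routine freezing at −80 °C risks malformed bilayers that permit docking but no fusion, making good formulations appear inactive. Plan to finish within two weeks, allowing for roughly a quarter less fusion by the end.

These expectations come from limited experience with pseudovirions and are unverified for liposomes. At each session, therefore, check membrane smoothness and compare every formulation's fused fraction with that of a reference liposome. If freezing is unavoidable, first test appearance and fusion using small frozen and unfrozen portions of one isolation.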